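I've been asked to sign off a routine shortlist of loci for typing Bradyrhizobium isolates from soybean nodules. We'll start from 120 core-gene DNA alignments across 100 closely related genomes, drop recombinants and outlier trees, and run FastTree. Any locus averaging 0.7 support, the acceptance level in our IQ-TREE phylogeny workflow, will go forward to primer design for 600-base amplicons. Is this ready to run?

The acceptance level and the numbers to be judged against it have different origins. That matters because a cutoff is tuned to the habits of a particular estimator. Another estimator may put mediocre cases where the first put good ones, and nothing will crash or look odd when it does.

In this case the level was chosen for SH-aLRT supports, and we'd be giving it FastTree's SH-like ones. I couldn't guess the direction from first principles, but FastTree's are known to be much higher among close relatives, probably because its fixed model describes the data less well. Over nine-tenths of the candidates could qualify, where IQ-TREE would accept about half. We'd then spend primers and bench time on genes that resolve these strains poorly, believing that they had passed a real test.

It isn't ready, because 0.7 under FastTree is hardly a filter. I'll replace that step with `iqtree2 -s ALIGNMENT -m MFP -fast -alrt 1000 -T 1`, giving each locus its own core. The score will be the mean of all internal supports, zeros too, divided by 100. I'll look at the distribution, cut at 0.7, and send the shortlist on with the program, models and retained fraction written beside the cutoff.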